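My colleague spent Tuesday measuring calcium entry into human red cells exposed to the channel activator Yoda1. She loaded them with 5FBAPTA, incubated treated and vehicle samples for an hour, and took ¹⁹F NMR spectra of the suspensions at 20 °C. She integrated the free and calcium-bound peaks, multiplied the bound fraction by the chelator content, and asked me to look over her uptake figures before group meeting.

Her figures are probably low. At 20 °C, an apparent protein–chelator–calcium complex blends into the baseline, concealing perhaps a third of the chelated calcium. She should wash the cells in calcium-free saline, freeze and thaw them, and take relaxed spectra at 37 °C. The broad area near 7.3 ppm (P) then belongs with the bound area (B), making the fraction (B + P)/(F + B + P), where F is free chelator. Because the hidden share is only loosely known, she should measure it, rerunning one lysate cold to see what disappears.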